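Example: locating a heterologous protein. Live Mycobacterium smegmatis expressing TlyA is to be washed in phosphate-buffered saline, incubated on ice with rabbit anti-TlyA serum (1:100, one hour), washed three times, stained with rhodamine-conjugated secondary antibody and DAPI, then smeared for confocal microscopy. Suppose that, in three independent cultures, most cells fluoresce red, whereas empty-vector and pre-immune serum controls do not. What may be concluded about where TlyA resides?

Your controls show that the red signal depends on both TlyA expression and immune serum, so the remaining question is whether the antibodies could have reached protein inside the cells. Leakiness would not cancel against the empty-vector control, because those cells lack the expressed antigen and would stay dark even if permeable. The strains might also differ in envelope integrity, since TlyA has membrane-damaging activity.

However, an IgG of about 150 kDa would have to cross the mycomembrane, the wall and the plasma membrane to reach the cytoplasm. Mycobacteria generally need deliberate permeabilisation for that. Yours are alive, cold and in saline, and are smeared only after staining. A few dead cells might admit antibody, but explaining your result would take gross breaches in most cells of three cultures, which is implausible.

The expressing culture also differs in containing TlyA that lysed cells could release onto their neighbours. That protein would have to coat most cells and survive all the washes, making it a less likely source, although staining cannot establish the route to the surface.

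You can conclude that at least some TlyA is exposed on the surface of intact, expressing M. smegmatis. This does not tell you what fraction is there, how it is exported or anchored, or whether more remains inside, where the antibodies cannot see it.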